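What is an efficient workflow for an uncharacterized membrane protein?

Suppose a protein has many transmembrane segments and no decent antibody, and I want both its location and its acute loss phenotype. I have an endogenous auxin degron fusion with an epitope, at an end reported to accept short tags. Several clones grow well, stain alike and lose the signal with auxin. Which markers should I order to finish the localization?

Order ER, Golgi and candidate destination markers, but above all make a sister line with the epitope alone, about 1–4 kDa. Reuse your guide, arms, linker, untranslated region and parental cells.

Tolerance of short tags does not guarantee tolerance of a degron. Most of the fusion may lodge in an early secretory compartment while enough arrives to keep cells healthy. Every clone would share that error, and auxin could still erase the signal.

Stain the two lines together without auxin, covering different cell-cycle stages. Compare the fraction of each cell's background-corrected signal in each compartment against variation among clones, and blot both for processing differences. Name the organelle from the epitope-only line. If the patterns conflict, treat that assignment as provisional until another tag position or fractionation proteomics of untagged cells supports it.

Your existing clones remain useful for depletion if a degron-free copy rescues and an independent knockdown agrees. Include untreated degron and auxin-treated parental controls. Nobody knows how common this misplacement is, so let the comparison decide for your protein.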